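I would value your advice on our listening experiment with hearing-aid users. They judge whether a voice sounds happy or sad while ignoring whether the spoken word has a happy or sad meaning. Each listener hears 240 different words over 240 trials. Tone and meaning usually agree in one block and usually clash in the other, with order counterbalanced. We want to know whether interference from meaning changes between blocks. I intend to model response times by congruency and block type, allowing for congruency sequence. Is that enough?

Compare the word count with the trial count first. Yours are equal, so no word returns. When a handful of words keep returning, each can reinstate the response it last received, even many trials later. That can create a block difference which survives sequence adjustment, and you would need to code whether the old and current responses match. Labs report mixed findings on this, so test it yourself if you ever reuse words.

Your listeners have no such history with any word. Fit your intended multilevel model and report the congruency-by-block interaction with its interval.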